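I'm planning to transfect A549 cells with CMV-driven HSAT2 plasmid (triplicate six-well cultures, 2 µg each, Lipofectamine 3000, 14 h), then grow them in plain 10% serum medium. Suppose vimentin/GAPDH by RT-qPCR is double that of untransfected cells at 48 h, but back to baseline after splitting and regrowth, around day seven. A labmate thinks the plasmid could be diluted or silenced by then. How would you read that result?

The tempting reading is that HSAT2 induces a brief mesenchymal response which the cells then overcome. If that proved wrong despite tight triplicates and steady GAPDH, the first unseen step would be whether HSAT2 was still being expressed on day seven.

A549 cells double roughly daily, so a week allows about five to seven divisions. An ordinary plasmid does not replicate in them, and nothing in plain medium selects for it. Division alone would cut average copy number by roughly thirty- to a hundredfold, with degradation, CMV silencing and overgrowth by untransfected cells adding to the loss. Much less would suffice: if the response scales with expression, a tenfold decline from 48 hours would turn a doubling into about 1.1-fold, indistinguishable from baseline. The labmate's explanation is therefore the expected course of this experiment. Bulk HSAT2 could even remain above its low endogenous level because a few cells retain plasmid while most have lost it.

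The second unseen step is the cause of the early rise. Untransfected cells received neither lipid nor foreign DNA, both of which can cause stress and change cell density. A twofold shift in vimentin is small enough to arise that way, and it would also fade after splitting. The planned comparison cannot separate this from an HSAT2 effect.

The result would show a temporary rise in vimentin after transfection, with the day-seven sample most likely taken after substantial overexpression had ended. It would give no sign of a lasting switch in the bulk culture, but would not show that cells adapt to HSAT2 or that sustained HSAT2 cannot maintain vimentin. Add a matched empty-vector transfection, and measure HSAT2 at both times with DNase treatment and no-RT controls. Testing persistence requires a selected stable or inducible line with expression confirmed at day seven.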